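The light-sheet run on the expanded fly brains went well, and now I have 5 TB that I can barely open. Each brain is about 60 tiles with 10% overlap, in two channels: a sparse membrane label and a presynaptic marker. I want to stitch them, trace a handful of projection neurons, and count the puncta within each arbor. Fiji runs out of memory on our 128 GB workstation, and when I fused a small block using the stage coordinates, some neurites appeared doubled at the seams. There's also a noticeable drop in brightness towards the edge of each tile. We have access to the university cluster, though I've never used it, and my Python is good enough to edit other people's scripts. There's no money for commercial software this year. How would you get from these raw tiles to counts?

I'd use BigStitcher for stitching, SNT for tracing and Python for counting, all free and able to work on chunked data. The doubling is probably just inaccurate stage coordinates. Take a 2 × 2 tile block through everything on your workstation first.

1. Back up the raw tiles and resave them as multiresolution N5, so Fiji loads only what you view. Ask the cluster team for about 20 TB of scratch space and help running BigStitcher-Spark.
2. Estimate a flat field for each channel with BaSiC, using planes from many tiles, and apply it before fusion. Otherwise you will undercount at the dim edges.
3. Register by phase correlation at about fourfold downsampling, discard poor links and optimise globally. Use the presynaptic channel if it has more structure in the overlaps, apply the same transforms to both channels and check for chromatic offset.
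4. Inspect the seams. If neurites remain doubled, refine with affine registration using puncta as interest points. Reserve non-rigid refinement for remaining gel deformation.
5. Fuse with blending to N5 or OME-Zarr on the cluster. The workstation can also do this blockwise, but may take days.
6. Trace in SNT on a downsampled level, checking ambiguous crossings at full resolution, and export SWC files. Threshold the membrane signal near each skeleton to make a mask that includes the boutons.
7. Detect puncta at full resolution with a 3D Laplacian of Gaussian filter, using scikit-image and Dask. Process only chunks touching a mask, overlap them by more than a punctum's width, and keep detections centred in both the chunk's core and the mask. Try ilastik if the puncta are too irregular.
8. Compare with hand counts in several small volumes, including seams and deep regions, then fix the settings across brains.

If the marker labels all synapses, neighbouring cells' puncta are your main source of error. Shrink and grow each mask slightly, and inspect branches where the count changes sharply.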